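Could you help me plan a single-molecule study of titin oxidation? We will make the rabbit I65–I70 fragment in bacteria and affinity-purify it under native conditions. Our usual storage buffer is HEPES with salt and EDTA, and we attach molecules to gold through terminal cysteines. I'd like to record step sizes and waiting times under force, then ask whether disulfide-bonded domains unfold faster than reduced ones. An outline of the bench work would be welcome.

Build the preparation around an overnight copper and peroxide reaction. The customary peroxide-only incubation leaves the cysteines inside these folded domains mostly reduced, even by the third day, so you would have few bonded domains to time.

1. Keep the protein for oxidation out of your storage buffer, since EDTA binds copper. Omit reductants too.
2. Treat it with 0.3% hydrogen peroxide and 1 mM CuCl₂ overnight at room temperature. This bonds the majority of domains.
3. Restore the attachment thiols with 20 mM TCEP, on ice, for 30–60 minutes. Some buried disulfides may be lost here.
4. Clean up by size exclusion, then examine intact mass and aggregation, as the reaction can injure the protein.
5. Assess conversion at around 170 pN, with holds long enough to capture reduced domains. Take the share of unfolding events that are shortened, disregarding delayed steps from bond rearrangement.

The treated sample will remain a mixture, so sort its events by size. Then compare the waiting times of its short steps with those from fresh, untreated protein at the same force.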